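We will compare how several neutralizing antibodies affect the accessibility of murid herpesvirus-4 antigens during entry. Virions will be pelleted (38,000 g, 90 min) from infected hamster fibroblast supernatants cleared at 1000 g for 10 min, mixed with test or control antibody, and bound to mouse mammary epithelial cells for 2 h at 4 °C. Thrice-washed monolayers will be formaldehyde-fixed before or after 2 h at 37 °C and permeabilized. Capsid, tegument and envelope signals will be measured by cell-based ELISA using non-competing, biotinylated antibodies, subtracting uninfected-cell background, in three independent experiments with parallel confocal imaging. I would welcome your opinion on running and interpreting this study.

Your infected wells differ from the uninfected blanks by everything in the pellet, so I first considered debris. Small infected-cell fragments can survive a 1000 g spin, pellet with virus and carry viral antigens, and subtracting the blank won't remove their signal. However, test and control wells receive the same preparation, and each has an unwarmed partner. Debris with already exposed antigen should mainly raise the baseline. To mimic an entry effect, it would have to supply much of the signal and change with warming or antibody treatment. After clearing and three washes, with virions binding efficiently to heparan sulfate, that seems unlikely. Your confocal images provide a check, since substantial debris should appear as irregular, strongly capsid- or tegument-positive clumps before warming.

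The difference less likely to cancel is the amount of virus bound. A neutralizing antibody may reduce attachment or aggregate particles, and halving attachment could halve the warmed signal without altering accessibility at all. Your 4 °C samples address this, provided you compare each antibody with its own baseline. Use an envelope epitope that is stable during entry as the measure of bound virus, because capsid and tegument signals may initially be too low to be reliable denominators. Biotinylated, non-competing detection antibodies already avoid confusion with the neutralizing antibody.

I would run the study as planned, using one virus stock within each experiment and keeping the ELISA in its linear range. With control antibody, expect capsid and tegument signals to rise on warming as virions fuse and uncoat, while conformation-sensitive envelope epitopes may appear or disappear. A reduced envelope signal at 4 °C indicates impaired attachment. Normal binding without the internal-antigen rise indicates a block at or before fusion and uncoating, and imaging will show whether those virions remain at the surface or are trapped inside the cell.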